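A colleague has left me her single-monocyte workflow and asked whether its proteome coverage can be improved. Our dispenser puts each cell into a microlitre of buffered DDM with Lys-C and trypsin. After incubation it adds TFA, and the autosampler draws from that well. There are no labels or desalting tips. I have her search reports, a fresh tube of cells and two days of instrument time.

Her two proteases already help keep missed cleavages down, so both stay. What I don't see is a reducing agent. I'll count cysteine-containing precursors in her reports, expecting very few, because disulfide-linked and oxidized forms won't match an ordinary search.

Importing the full bulk protocol would bring extra reagents, losses and side reactions. I only need its first half: DTT protects cysteines while the enzymes work, and low pH does so afterwards.

I'll make up 100 mM TEAB (pH 8.5), 0.01% DDM, 3 ng/µL trypsin and 1.5 ng/µL Lys-C that morning, with 1 mM DTT as my first guess. Two humidified hours at 50 °C will end with 3 µL of 0.5% TFA and a cold autosampler. The search must expect free cysteine, with carbamidomethylation switched off.

This hasn't paid off in every laboratory, so my two days go to testing 0, 0.5, 1 and 2 mM on size-matched monocytes, randomly ordered and searched without matching or multi-cell references. I'll take the smallest dose giving full cysteine recovery at no cost to overall depth or cleavage.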